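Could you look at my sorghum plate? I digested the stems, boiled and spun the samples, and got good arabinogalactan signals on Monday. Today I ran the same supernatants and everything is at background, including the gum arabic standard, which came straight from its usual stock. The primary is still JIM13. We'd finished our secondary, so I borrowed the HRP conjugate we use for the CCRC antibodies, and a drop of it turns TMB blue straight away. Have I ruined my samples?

Your samples are almost certainly fine, since the gum arabic failed too. The likely culprit is the borrowed secondary: JIM13 is a rat IgM, whereas the CCRC antibodies are mouse monoclonals, so their conjugate will be anti-mouse. Turning TMB blue shows that its HRP works, but says nothing about whether it binds JIM13.

1. Check the label, then get an anti-rat HRP conjugate that recognises IgM, ideally the product you used on Monday.
2. Test a few gum arabic wells with JIM13 and that conjugate, alongside the borrowed one and no-primary controls. Signal with anti-rat alone confirms the cause.
3. Rerun the supernatants on a fresh plate under Monday's conditions. If the conjugate is a different product, try a few dilutions around the supplier's recommendation first.

If the standard stays blank with anti-rat, make fresh JIM13 dilution and buffers, check that there is no azide in the conjugate diluent, and confirm that the plates are the usual high-binding type.

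While you wait, freeze the supernatants in aliquots at -20 °C, because sugary digests grow microbes readily in the fridge. If today's plate has not been acid-stopped or dried out, you can wash it and reprobe with anti-rat for a quick yes or no, but use a fresh plate for your numbers.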